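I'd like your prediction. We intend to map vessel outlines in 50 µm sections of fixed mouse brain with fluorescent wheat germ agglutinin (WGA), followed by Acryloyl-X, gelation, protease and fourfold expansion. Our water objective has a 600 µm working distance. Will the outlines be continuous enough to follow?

People usually fret about reaching through the gel, but 200 µm is well within your objective's range. Notice instead that your evidence must pass through a treatment designed to loosen things. Tenuous links can give way there, making the original look incomplete. Biochemists meet this when electrophoresis halves a chemically treated complex that is whole in solution, possibly at a weakened joint.

Your outlines depend on WGA staying in the gel, and it may not, probably because it carries few lysines for Acryloyl-X. Intact vessels could look broken despite strong initial staining, and antibody retention is no guide.

I would use biotinylated WGA from day one, starting at 5–20 µg/mL overnight. Wash, then apply 10–20 µg/mL acrylamide-modified streptavidin overnight, so that gelation locks in a copy of the pattern. Stain that with 1 µM biotin-coupled fluorophore after removing the protease. Published experience isn't uniform, so check a directly stained neighbor before and after expansion too.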